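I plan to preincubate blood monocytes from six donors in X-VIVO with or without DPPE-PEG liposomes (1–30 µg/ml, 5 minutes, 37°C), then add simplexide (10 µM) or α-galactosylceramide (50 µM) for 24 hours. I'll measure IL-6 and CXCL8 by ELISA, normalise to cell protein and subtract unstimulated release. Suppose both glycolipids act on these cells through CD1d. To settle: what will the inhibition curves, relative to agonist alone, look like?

Picture the monocyte during those first five minutes. DPPE-PEG arrives at its surface, where the two acyl chains can occupy the CD1d groove without providing an activating ligand. Then the glycolipid arrives. Is five minutes enough of a head start? It may not bring binding to equilibrium, but we never wash the antagonist away. As CD1d is internalised and recycled over the next 24 hours, the cell keeps meeting both competitors, and less agonist binding means less cytokine accumulating in the medium.

Next we should ask whether there is enough competitor. Depending on PEG length, 30 µg/ml is roughly 10–30 µM, against 10 or 50 µM agonist. The bottom dose is heavily outnumbered, while the top dose is in the same range. All these lipids aggregate, so nominal concentrations won't give us an IC50, but the range is reasonable for seeing competition.

Could the cell simply become sick or unresponsive after a day with liposomes? It will take some up, but PEGylated phospholipids are generally well tolerated at these concentrations. To mimic strong blockade, they would have to remove much of its secretory capacity, which is unlikely. Protein normalisation partly accounts for cell loss, though not for suppressed secretion. A viability reading and a lipopolysaccharide challenge with and without the top dose would document specificity, and we would expect little change in either.

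So, given that both agonists act through CD1d, we expect IL-6 and CXCL8 to fall progressively from 100% of the net agonist-alone response for both simplexide and α-galactosylceramide. Inhibition should be slight near 1 µg/ml and substantial at 30 µg/ml, with release heading towards the unstimulated level. The curves should have broadly similar shapes, although they need not overlap or reach complete inhibition.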